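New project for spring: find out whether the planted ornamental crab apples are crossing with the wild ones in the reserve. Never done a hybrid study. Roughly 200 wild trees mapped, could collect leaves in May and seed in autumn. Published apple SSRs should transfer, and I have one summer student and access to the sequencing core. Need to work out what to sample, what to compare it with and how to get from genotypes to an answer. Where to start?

Start by listing the ornamentals in and around the reserve, since their alleles are what you're looking for. In May, record flowering overlap and dry leaves in silica from every cultivar, all 200 wild trees, about 30 verified wild trees elsewhere, and local domestic apples, which also cross with wild crabs.

Have the student test 20 SSRs on a dozen trees, then multiplex the best 14 or so, flagging polyploids. Use STRUCTURE and NewHybrids, checked against simulated pure trees and crosses, to test whether hybrids have already established. Chance allele sharing can make a few pure trees look hybrid, so check that the programs agree and that your count exceeds the false calls expected from the simulations.

Seeds show whether crossing happens now. Collect about 15 from each of 20 mothers at varying distances from the ornamentals, genotype the embryos without their maternal seed coats, and assign fathers in CERVUS. Arrange autumn help early, because your student will have left.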